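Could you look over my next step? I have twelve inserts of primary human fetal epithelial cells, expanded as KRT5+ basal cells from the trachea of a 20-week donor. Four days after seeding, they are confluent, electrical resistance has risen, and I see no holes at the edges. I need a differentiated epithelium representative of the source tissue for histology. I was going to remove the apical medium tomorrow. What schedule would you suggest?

Go ahead tomorrow. Lifting at confluence is a concern in fetal alveolar cultures, where type II cells accumulate after the sheet closes and benefit from more time submerged. Yours are tracheal basal cells, so there is no type II population to wait for, and air promotes the mucociliary differentiation you need.

Aspirate the upper chamber, supply airway differentiation medium below, and replace it every two to three days. Rinse off mucus as it builds up. Allow about four weeks, confirm ciliated and secretory cells on a spare insert, and fix the rest.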